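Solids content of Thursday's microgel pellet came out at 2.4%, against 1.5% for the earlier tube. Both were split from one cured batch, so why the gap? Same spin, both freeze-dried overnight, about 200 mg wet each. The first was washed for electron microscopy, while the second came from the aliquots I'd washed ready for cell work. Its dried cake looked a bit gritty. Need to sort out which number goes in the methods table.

The gap is almost certainly salt, assuming the electron microscopy sample was washed in water and the cell aliquots in PBS or similar. Freeze-drying leaves buffer salts behind, and PBS contains just under 1% by weight.

The numbers fit well. Your 200 mg pellets gave about 3.0 and 4.8 mg dry, a difference of 1.8 mg, and the PBS in a pellet that size would leave about 1.9 mg. Salt crystals would also explain the gritty cake.

Put 1.5% in the table, described as "dry polymer mass per wet mass of packed, water-washed microgels," along with the spin conditions. That wet mass includes the liquid between particles, so the figure is lower than the polymer concentration inside them.

Your wash records may be enough to settle it, but there are two easy ways to confirm:

- Freeze-dry 200 mg of the cell wash buffer alone. A residue near 1.9 mg accounts for the gap.
- Resuspend the gritty cake in deionized water, wash three or four times, then dry and reweigh it. It should fall to about 3 mg, provided you don't lose particles.

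If the table is meant to describe the material as used with cells, report the buffer-washed value with the blank subtracted and say so. That also comes to about 1.5%, and it allows for any difference in swelling between water and buffer.

Should both tubes turn out to have had the same final wash, dry the heavier one to constant mass to exclude leftover water, then repeat with the supernatant removed identically from each.

For the final figure, I'd dry three pellets of 500 mg or more if you can spare them, and report the mean and standard deviation. At your current size, a weighing error of 0.2 mg shifts the result by 0.1 percentage points, and static on plastic tubes can easily cause that much.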